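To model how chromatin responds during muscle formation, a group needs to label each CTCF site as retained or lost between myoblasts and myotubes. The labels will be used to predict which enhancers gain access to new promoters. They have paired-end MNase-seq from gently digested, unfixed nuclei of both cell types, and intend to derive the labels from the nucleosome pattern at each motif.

**1. Most people would first pile up 130–200 bp fragments and label covered motifs as lost. Why might that fail?**

An occupied CTCF site can itself produce fragments around 122–137 bp, and sometimes longer. These leak into the pileup, so a bound site could be labelled lost and generate a false enhancer prediction.

**2. What should the group measure instead?**

They need two tracks: 122–137 bp for the centre, and 162–188 bp for neighbouring nucleosomes that still carry linker. The 138–161 bp class stays out. Because other groups have seen different central sizes, they should graph length against midpoint position in the more strongly bound cell type and start the long class above the central cluster. They then group sites by central signal in that cell type and view the same groups in both, with matching windows and comparable digestion.

**3. Does a weaker central peak justify the label "lost"?**

It is insufficient, especially if the arrays persist, since removing CTCF tends to disrupt them. The peak may include fragile nucleosomes. Labels require CTCF ChIP in myoblasts and myotubes, plus H3 ChIP after mild and stronger digestion. Central H3 that drops with stronger digestion suggests fragile nucleosomes.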